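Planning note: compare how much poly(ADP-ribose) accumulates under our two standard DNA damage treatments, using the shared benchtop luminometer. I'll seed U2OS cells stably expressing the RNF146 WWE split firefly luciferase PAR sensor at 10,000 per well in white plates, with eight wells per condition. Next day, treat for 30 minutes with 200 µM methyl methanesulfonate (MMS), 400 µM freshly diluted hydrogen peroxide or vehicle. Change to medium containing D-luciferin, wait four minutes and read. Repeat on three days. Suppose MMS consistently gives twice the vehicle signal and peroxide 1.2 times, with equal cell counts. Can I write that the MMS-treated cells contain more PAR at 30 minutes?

We want to get from photons back to PAR, so we need a given amount of polymer to yield the same light after either treatment. Equal cell counts dispose of cell loss, and thirty minutes leaves little time for expression of a stable sensor to diverge. Eight wells on three days make noise an unlikely explanation, and changing the medium removes most of the chemical that could react directly with luciferin.

Once the sensor halves meet on PAR, though, they still need ATP and an undamaged active site. Peroxide at 400 µM can activate PARP1 strongly, consuming NAD+ and drawing down ATP, and it also inhibits glycolysis and can oxidatively impair luciferase. Cells in that state stay attached and count normally. MMS can drain ATP too, but we have no reason to expect the same extent or timing. If peroxide halved the light per assembled sensor, our 1.2-fold signal would represent 2.4-fold assembly, reversing the ranking. We don't know that the loss is that large, but it is plausible, and it would repeat faithfully every day.

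Then we have the four minutes after the medium change. PARG can degrade PAR within minutes, so what remains depends on continuing synthesis. Peroxide-induced breaks are repaired rapidly once the oxidant is gone, whereas methylated bases keep feeding new breaks into excision repair. We could therefore lose more PAR from the peroxide wells before reading. Peroxide's PAR may really have peaked and fallen by thirty minutes, but these readings cannot distinguish that from either artifact.

An intact luciferase control would test light output but miss the washout problem. We should instead stop parallel wells at exactly thirty minutes in hot denaturing buffer and compare PAR by immunoblot. Until that agrees, we can write only that MMS gives more sensor luminescence, because there is a real risk that the PAR ranking is the reverse.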